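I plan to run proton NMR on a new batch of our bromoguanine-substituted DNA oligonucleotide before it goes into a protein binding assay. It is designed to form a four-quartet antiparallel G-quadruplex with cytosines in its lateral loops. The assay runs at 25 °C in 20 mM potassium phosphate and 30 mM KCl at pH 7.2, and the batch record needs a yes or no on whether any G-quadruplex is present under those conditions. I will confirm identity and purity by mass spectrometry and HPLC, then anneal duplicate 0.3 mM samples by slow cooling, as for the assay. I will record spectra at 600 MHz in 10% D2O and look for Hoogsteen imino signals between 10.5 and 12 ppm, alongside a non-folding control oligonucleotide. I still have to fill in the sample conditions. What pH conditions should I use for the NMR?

The batch record asks about folding at pH 7.2, so I would need a good reason to measure anywhere else. The usual reason for dropping to pH 6 or so is that imino protons exchange with water, and their signals fade as exchange speeds up. But those in a G-quartet are hydrogen bonded and buried, especially in the inner two layers of a four-quartet stack. At 0.3 mM and 600 MHz, with water suppression that avoids presaturation, I expect to see them easily at 25 °C.

Acid could also change what is in the tube. The loop cytosines become easier to protonate as the pH falls, and they could then pair with one another and stabilise a fold that is scarce at 7.2. A sharper spectrum might therefore give me a yes that doesn't hold in the assay.

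The strands could also end up as hairpins or duplexes during slow cooling, since they contain both G and C. Their Watson-Crick imino signals would lie around 12.5 to 14 ppm, outside my window. Mismatched guanines can appear inside it, but a few such peaks are unlikely to resemble a set approaching sixteen, and the control will show what unfolded DNA contributes. At NMR concentration some strands might associate into multimeric quadruplexes. That would matter for assigning topology, but I only need to know whether any quadruplex forms, and four quartets in roughly 65 mM potassium should fold without help from a second strand. Loss of bromine could alter the fold, though the mass spectrum will already reveal that.

Phosphate buffers well at this pH and adds no proton signals, so I am confident there is nothing to gain by changing it. I will anneal and record at pH 7.2 in 20 mM potassium phosphate and 30 mM KCl, with 10% D2O, at 25 °C.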